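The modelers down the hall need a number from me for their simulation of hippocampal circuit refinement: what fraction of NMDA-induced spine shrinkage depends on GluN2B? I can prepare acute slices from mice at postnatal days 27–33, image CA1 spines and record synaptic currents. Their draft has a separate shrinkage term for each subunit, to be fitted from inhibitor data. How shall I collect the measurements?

Whatever I hand over will become a rule at every simulated synapse, so the inhibitor matters more than the precision of my imaging. With Ro 25-6981, I would report a fraction near zero. At 30 µM it halves synaptic NMDA receptor current in these slices and spares the shrinkage, although deleting GluN2B removes most of it. The model would then lack a pathway that the tissue needs.

Conantokin-G, acting competitively at the GluN2B glutamate site, gives about the same answer as deletion. That is the drug I'll use.

1. I'll run vehicle and 2 µM conantokin-G slices in alternation, with treatment starting 40 minutes before acquisition and never washed out.
2. I'll take baseline stacks and then perfuse 20 µM NMDA for 3 minutes.
3. I'll measure those same spines through the following hour and average their fractional volume loss within each slice.
4. I'll calculate the drug-sensitive fraction as 1 − (mean loss in conantokin-G / mean loss in vehicle).

Vehicle loss should be somewhere near 15%, against a few percent under the drug, so the fraction should account for most of the response.

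I must also tell the modelers not to scale this term by current. Shrinkage persists under pore block, and what it requires is agonist binding and the GluN2B cytoplasmic tail. Their code should represent that signal separately from conductance.

They may want the term divided between receptors with two GluN2B subunits and mixed GluN2A/GluN2B receptors. Subtracting one drug's effect from the other's won't provide that. Ro 25-6981 might fail because it largely spares mixed receptors, or because it leaves agonist bound, and conantokin-G differs in both respects. I'll deliver one parameter for all GluN2B-containing receptors, estimated from conantokin-G against vehicle.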